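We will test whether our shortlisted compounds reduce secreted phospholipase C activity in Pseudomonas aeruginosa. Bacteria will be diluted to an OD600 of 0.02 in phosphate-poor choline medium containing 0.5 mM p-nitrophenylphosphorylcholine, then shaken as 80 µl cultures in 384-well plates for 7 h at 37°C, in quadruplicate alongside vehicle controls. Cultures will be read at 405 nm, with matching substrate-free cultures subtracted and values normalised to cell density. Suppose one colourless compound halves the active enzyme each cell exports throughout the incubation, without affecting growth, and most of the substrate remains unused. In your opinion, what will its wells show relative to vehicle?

Phospholipase C cleaves p-nitrophenylphosphorylcholine to release yellow p-nitrophenol, which accumulates and absorbs at 405 nm. Low phosphate and choline induce the enzyme. While most substrate remains, the colour formed is approximately proportional to the active enzyme present, summed over the incubation.

The bacteria also scatter light at 405 nm, potentially adding a sizeable part of the raw reading. However, the substrate-free cultures contain the same cells and pigments, so subtraction removes that contribution, and unchanged growth makes it equal in compound and vehicle wells. Converting just a tenth of the substrate gives 50 µM product, or roughly 0.3 absorbance units near neutral pH in these wells. A twofold difference on that scale should be readily resolved in quadruplicate, so scattering will not obscure the effect.

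The compound wells should therefore be equally turbid but less yellow, with a background-subtracted, density-normalised signal of about 50% of vehicle. Halving the enzyme at every moment halves the accumulated product, even as the culture grows. The raw absorbance will fall by less than half because it includes the shared background.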